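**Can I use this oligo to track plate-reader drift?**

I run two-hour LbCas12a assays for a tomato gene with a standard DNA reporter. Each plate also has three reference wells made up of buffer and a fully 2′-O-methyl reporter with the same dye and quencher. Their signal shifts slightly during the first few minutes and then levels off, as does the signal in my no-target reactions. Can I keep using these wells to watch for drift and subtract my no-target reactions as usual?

**Best answer**

Your reference wells hold just buffer and oligo, so there is no Cas12a to cut anything. Keep using them, and subtract your no-target reactions as usual. The early shift probably reflects the plate warming.

Chemistry matters when the reference shares a well with activated LbCas12a. There, fully 2′-O-methyl or phosphorothioate reporters still get cut, partial locked nucleic acid (LNA) slows or steers cutting, and full protection takes LNA throughout. Experience varies across labs, so check survival on a gel if you ever adopt that arrangement. Your present layout needs no change.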